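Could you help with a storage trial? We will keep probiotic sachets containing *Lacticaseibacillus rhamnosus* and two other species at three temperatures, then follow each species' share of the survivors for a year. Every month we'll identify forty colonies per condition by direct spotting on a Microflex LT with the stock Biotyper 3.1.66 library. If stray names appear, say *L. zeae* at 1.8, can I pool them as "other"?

Pooling those would understate the *L. rhamnosus* share. With your setup, some supplement isolates of that species are reported as *L. zeae* at 1.700–1.999, and the correct name doesn't even appear among the best hits. Treat them as probable *L. rhamnosus* at every time point. Save each colony, extract its DNA, and make the *L. rhamnosus*-specific PrI/RhaII PCR your first test. Nearly all should amplify. Confirm those with a second species-specific PCR, and add them to that month's *L. rhamnosus* tally before fitting your curves.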